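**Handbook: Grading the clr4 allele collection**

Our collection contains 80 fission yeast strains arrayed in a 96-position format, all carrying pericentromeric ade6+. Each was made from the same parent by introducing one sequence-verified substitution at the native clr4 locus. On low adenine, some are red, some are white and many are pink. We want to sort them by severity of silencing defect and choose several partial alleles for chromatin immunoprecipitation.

Pink colonies are a poor basis for a shortlist when an array contains deletions of thousands of unrelated genes, possibly because many of those deletions affect pigment independently of silencing. In that setting, candidates are better chosen by growth without adenine. These strains, however, differ only in one established silencing gene. There is no assortment of unrelated deletions to crowd the pink class, so grade them by colour as usual.

1. Pin each strain in quadruplicate onto medium containing 10 mg/L adenine. This amount permits growth while allowing red pigment to accumulate in cells that silence the reporter.
2. Include the parent and clr4Δ on every plate. They define full silencing and complete loss of Clr4 function under that plate's conditions.
3. Incubate all plates together at 32°C until the parent is clearly red, and photograph them under the same lighting. Shade changes with colony age, so comparisons need matched timing.
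4. Score each strain as red, dark pink, pale pink or white, with the allele names hidden. Record sectoring separately, because switching between states differs from a uniform partial defect.
5. Restreak any strain whose replicates disagree. Single colonies help distinguish a mixed stock or unstable silencing from uneven pinning.
6. Choose reproducible dark pink and pale pink strains as the partial alleles. Taking both gives a range of severity, and no additional selection plate is needed.
7. Check an independent isolate of each chosen allele. Matching colour makes it unlikely that a stray mutation acquired during construction caused the phenotype.
8. Measure native centromeric transcripts by RT-qPCR alongside the parent and clr4Δ, then proceed to chromatin immunoprecipitation. Colour gives an ordering of reporter activity, while the RNA measurement shows how far the defect extends to the repeats themselves.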